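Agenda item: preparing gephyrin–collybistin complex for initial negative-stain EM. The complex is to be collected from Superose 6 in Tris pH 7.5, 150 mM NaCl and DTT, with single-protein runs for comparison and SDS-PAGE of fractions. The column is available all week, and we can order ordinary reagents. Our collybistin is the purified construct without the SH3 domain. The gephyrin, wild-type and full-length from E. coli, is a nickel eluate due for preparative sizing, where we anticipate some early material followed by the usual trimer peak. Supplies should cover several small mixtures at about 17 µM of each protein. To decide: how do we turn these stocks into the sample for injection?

Gephyrin leaves the nickel resin as a mixture of assembly states, and its first sorting happens on the preparative column. The routine move would be to keep the trimer and discard everything earlier as aggregate. Some early material may well be misfolded or bound to nucleic acid. However, gephyrin trimerises through its G domain and can associate further through its E domain, so those fractions may also contain functional higher oligomers.

Next, the chosen gephyrin meets collybistin. Autoinhibition is little concern because the SH3 domain is absent, and the near-physiological salt and reducing buffer give no obvious reason for failure. At 17 µM, even a modest affinity could produce binding in the tube. After injection, though, the mixture is diluted severalfold and spends tens of minutes separating from free collybistin. A weakly bound molecule that lets go of a trimer falls behind, whereas one on a larger assembly has more nearby sites to rebind. The higher oligomers might also present a better binding conformation. There is therefore a risk that keeping only trimer discards the material best able to give a lasting complex, although the facts cannot tell us which pool will work.

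Using the unfractionated eluate would retain both but obscure the result, since early gephyrin could be mistaken for newly formed complex. Crosslinking at the outset could fix incidental contacts. With enough protein for several mixtures and a free column, comparing the pools directly costs little.

Size the gephyrin into the running buffer, keeping the soluble early material and the trimer as separate pools. Mix each with collybistin at about 17 µM of each protein, counted as monomers, incubate for roughly half an hour, spin briefly and inject. Use the planned single-protein runs for each pool and for collybistin, and judge binding by collybistin moving into gephyrin fractions on the gels. Make grids promptly from whichever mixture shows that shift, or from both if both do. If neither does, try mild crosslinking before injection.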